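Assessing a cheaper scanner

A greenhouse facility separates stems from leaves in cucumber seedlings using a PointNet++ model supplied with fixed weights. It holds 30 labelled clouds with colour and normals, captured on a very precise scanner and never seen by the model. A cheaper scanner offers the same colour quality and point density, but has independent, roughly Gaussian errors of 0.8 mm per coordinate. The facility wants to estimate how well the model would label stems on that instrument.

Match the added noise to the cheaper scanner's real error. Use σ = √(0.8² − s²) mm, where s is the present scanner's error in millimetres. When s is small, σ is about 0.8 mm.

Much stronger jitter, around 4-11% of plant height, is worth trying when a network is being trained on a few dozen clouds with colour and normals. There, realistic noise may be too weak to prevent overfitting. Here the weights are fixed, so the network cannot memorise these plants. The noise serves only to imitate an instrument, and exaggerating it would answer the wrong question.

First score the original clouds. Then add independent Gaussian noise of standard deviation σ to each coordinate, keeping colours and labels unchanged. Run the usual preprocessing, including scaling and normal estimation, just as for a real scan. Repeat with several random draws and report the change in stem F1, along with its spread across plants. If the loss is acceptable, confirm with a few real scans from the cheaper instrument before buying it.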